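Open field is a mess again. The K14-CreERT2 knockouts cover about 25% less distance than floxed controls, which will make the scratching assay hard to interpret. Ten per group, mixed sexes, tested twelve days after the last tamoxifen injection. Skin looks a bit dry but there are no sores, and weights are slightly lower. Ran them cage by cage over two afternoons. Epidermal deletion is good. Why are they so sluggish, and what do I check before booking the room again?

My best bet is that they're mildly unwell from a leaky skin barrier, losing water and heat. K14 also deletes in the mouth and oesophagus, so sore eating is next, followed by tender paws. Cage order or lingering tamoxifen could contribute.

First, replot distance by cage, afternoon and sex, and confirm the controls received tamoxifen. Then measure transepidermal water loss, body temperature, weight and food intake, and inspect mouths and footpads. Offer both groups wet mash, gel and extra nesting. If weight keeps falling, involve the vet and examine tongue and oesophagus histologically.

Rebook once weights stabilise, ideally three to four weeks after tamoxifen, with genotypes interleaved and treated Cre-only controls. Film spontaneous scratching too, since itchy mice walk less. If sluggishness persists, induce a small patch with topical 4-hydroxytamoxifen.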